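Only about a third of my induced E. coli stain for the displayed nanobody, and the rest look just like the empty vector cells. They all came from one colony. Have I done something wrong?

Probably not. Cells from one colony often split into positive and negative populations, and your bright third shows that the construct and stain can work. The usual causes, likeliest first, are these:

- Induction is all or none. This is common with arabinose or low IPTG, because cells that take up some inducer then import more. Try a saturating dose, such as 0.2% arabinose or 0.5 to 1 mM IPTG, without glucose.
- Display is costly, so cells that lose the plasmid or stop expressing take over, especially with ampicillin. Use a fresh transformant and fresh antibiotic, repress lac or ara starters with glucose, and induce for just two to three hours at 25 to 30 °C.
- The tag is clipped or hidden. Compare tag staining with labeled antigen binding, and try an OmpT deficient host if a Western shows cleavage.

To tell the first two apart, run an inducer series and plate each culture with and without antibiotic. A rising positive fraction points to induction, while far fewer colonies on antibiotic means plasmid loss. If more inducer stalls growth and lowers the fraction, move to a lower copy vector or weaker promoter.

For a simple binding test, a third is workable if you gate on the positive cells. Report their percentage and median, since the overall median will mostly describe the negatives.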